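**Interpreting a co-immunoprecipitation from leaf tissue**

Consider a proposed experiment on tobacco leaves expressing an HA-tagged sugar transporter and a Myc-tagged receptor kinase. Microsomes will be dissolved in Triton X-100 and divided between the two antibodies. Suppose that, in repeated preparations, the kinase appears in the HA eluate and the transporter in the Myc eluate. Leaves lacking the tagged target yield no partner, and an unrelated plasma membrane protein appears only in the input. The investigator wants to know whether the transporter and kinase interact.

Read the two eluates together, against their controls, and accept the interaction. Each protein brings down the other, recovery depends on the tagged target, and a bystander from the membrane is left behind. These observations meet the conventional standard for co-immunoprecipitation.

That standard causes trouble when it is used to exclude proteins. In the insect stage of *Trypanosoma brucei*, bona fide subunits of the endoplasmic reticulum membrane protein complex commonly pass in one orientation and fail in the opposite one. The pattern is not consistent across laboratories, so investigators should establish how their own proteins behave. Where recovery is one-sided, electrophoresis of intact complexes supplies the further evidence needed to judge membership.

The leaf experiment has already answered that question by succeeding in both orientations. No protein is being rejected over an empty lane, and the conclusion holds regardless of why such lanes occur in other systems. The investigator should therefore report that the transporter and kinase interact in leaf extracts and proceed to study what the interaction does.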